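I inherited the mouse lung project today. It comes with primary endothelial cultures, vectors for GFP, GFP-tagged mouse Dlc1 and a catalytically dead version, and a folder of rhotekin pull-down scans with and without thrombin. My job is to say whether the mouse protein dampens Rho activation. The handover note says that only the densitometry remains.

Densitometry only gives me the cellular total. DLC1 can silence basal Rho activation while that total holds up, so unchanged bands would settle nothing. I need to check that pool in these mouse cells.

I'll add dT-2xrGBD, which relocates to endogenous Rho-GTP, and film the basal membrane by total internal reflection fluorescence, every 10 seconds. I'll divide background-subtracted footprint intensity by each cell's 3-minute prestimulus average, then compare constructs 2 minutes after thrombin, over three independent experiments. If only wild-type Dlc1 flattens the rise, I have evidence of GAP-dependent inhibition.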